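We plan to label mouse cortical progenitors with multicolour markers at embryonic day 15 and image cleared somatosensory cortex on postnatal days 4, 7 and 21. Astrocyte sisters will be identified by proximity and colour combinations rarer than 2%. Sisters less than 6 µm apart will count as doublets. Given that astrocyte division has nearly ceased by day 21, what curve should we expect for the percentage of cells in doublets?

Unrelated neighbours might match in colour, but using only rare combinations makes that a minor concern. The harder matter is that we are predicting the size of a pool from its supply alone. A pool also has an outflow, and when that changes, size and supply can part company. A metabolite, for example, can fall inside drug-treated cells without any proven fall in its production, possibly because the cells export it.

Here division fills the pool and the parting of sisters drains it. If drainage slows, a forecast based on division will be too low at late ages, and a correct count could be dismissed as a scoring error.

The actual curve has to be known from observation. Expect it to be roughly flat, near 20% at all three ages. Sisters disperse less as the cortex matures, and many apparently remain together, so doublets cannot date a division. Report them as spatial arrangement, and measure proliferation separately at each age with EdU incorporation or Ki67 staining.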